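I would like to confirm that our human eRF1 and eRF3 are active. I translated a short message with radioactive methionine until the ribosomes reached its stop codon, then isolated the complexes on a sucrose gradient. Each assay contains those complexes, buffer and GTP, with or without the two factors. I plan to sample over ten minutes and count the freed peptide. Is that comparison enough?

Most people would simply compare release with and without the factors, and that is the right choice here.

An omission control can mislead when a complete translation mixture runs for hours and the readout is enzyme activity. Mismatched aminoacyl-tRNAs can then apparently carry ribosomes past the stop, giving active, elongated protein that must be recognized on a gel. Your gradient removes free tRNAs and elongation factors, and you add none back. The ribosomes have no means of continuing, and you are counting release itself.

Take matched time points from both tubes, quench them, and separate free peptide from peptidyl-tRNA. Calculate the released fraction as (free counts − free counts at time zero) / (total peptide counts − free counts at time zero). Plot both curves and repeat with independent reactions. The tube without factors measures background, including spontaneous hydrolysis, and clearly faster release above it demonstrates activity.

How much happens without release factors differs among laboratories, so check that your own background stays low throughout the ten minutes.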